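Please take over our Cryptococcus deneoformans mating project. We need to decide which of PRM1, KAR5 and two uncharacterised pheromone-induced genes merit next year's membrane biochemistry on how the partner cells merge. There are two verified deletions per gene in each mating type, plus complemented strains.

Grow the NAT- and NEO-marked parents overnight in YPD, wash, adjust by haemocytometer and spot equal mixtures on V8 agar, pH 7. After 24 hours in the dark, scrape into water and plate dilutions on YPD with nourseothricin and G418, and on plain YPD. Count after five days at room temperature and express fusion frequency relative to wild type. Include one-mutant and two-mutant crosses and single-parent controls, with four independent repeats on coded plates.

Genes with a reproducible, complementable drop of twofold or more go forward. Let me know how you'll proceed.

A colony on the double-drug plate records a long chain of events. Partners must signal, make contact, remove the intervening wall and merge their membranes, and the product must then keep both resistance markers through many divisions. The planned biochemistry concerns only the merger, so what matters is whether the other steps can change the count.

Some possible distortions are already covered. Single-parent controls reveal spontaneous resistance, plain YPD reveals major differences in viability, and independent deletions with complementation guard against unrelated mutations. Two-mutant crosses catch functions that either partner can supply. Scraping into water is unlikely to harm most walled cells, and both resistance proteins are present before mating, so immediate selection should be tolerated.

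The selection plate, however, does more than remove the parents. Fusion initially produces a cell with two separate nuclei, each carrying one marker. Rich medium favours budding, and buds that inherit only one nucleus lose resistance to one drug. Forming a colony therefore depends on either maintaining both nuclei or fusing them into a diploid. Kar5 is expected to act in nuclear fusion, so its deletion could lower colony counts even when the cells merge normally. Room temperature may permit dikaryotic growth and soften this effect, but equal recovery cannot be assumed. Either uncharacterised gene could behave similarly, since pheromone induces nuclear fusion machinery too. Such a drop would be reproducible and complementable, passing every stated criterion. PRM1 is a more plausible membrane candidate, but its count carries the same ambiguity.

The crosses should proceed as a screen, with one addition before any gene advances. Label the partners with different cytoplasmic fluorescent proteins and score mixing among contacting pairs taken directly from V8, without selection. Genes should go forward only if mixing is also impaired, because normal mixing with fewer colonies points to a later defect. The ambiguity in colony counts is nearly certain, although whether it will affect these particular mutants is much less sure.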